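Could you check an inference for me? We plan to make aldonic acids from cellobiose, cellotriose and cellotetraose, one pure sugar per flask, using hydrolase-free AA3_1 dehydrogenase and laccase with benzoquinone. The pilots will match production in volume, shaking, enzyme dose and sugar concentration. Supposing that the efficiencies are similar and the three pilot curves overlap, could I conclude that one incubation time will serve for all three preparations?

Chain cleavage is the customary fear in long incubations, but your enzymes are free of hydrolases. The inference itself rests on carrying single-substrate behavior over to a preparative reaction, which can fail when that reaction makes substrates compete. For reasons nobody has established, an AA3_1 enzyme can convert these sugars at similar speeds separately and still take cellotetraose first from a mixture. A harvest timed on the longest chain could then leave cellobiose unfinished.

That requires different chain lengths in the same solution, however, and each of your flasks holds only one. The enzyme has no choice to make, and your pilots reproduce the very reactions you intend to run. So yes, overlapping curves would support a common incubation time. Read off when all three reach your target conversion, and harvest the production flasks then.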